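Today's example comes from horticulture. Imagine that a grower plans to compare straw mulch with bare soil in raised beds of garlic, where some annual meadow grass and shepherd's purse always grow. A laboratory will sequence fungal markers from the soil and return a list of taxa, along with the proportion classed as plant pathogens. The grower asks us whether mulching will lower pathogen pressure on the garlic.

You will be tempted to compare the two proportions and stop. But a shift in that total can come mostly from one fungus, which need not attack garlic. We know of such a shift in clipped grass growing with moss. For vegetable beds, you have to check.

List the abundant taxa and see which respond. Take out the dominant responder, refit, and show both effect sizes, because a lost P value threshold is not a lost effect. Then confirm the leading identifications and look up their hosts.

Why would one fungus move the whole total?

That part is arithmetic. The total adds reads, so an abundant member can outweigh all the rest, and membership requires only that the genus typically attacks some plant. Why a treatment moves that fungus is another matter. Even in the grass case, the cause is unknown and the host unconfirmed.

So, if the effect holds among plausible garlic pathogens, generalists included, test mechanisms involving garlic. If it fades, tell the grower it is mostly one fungus's response. If that fungus's host is doubtful, try examining garlic and weeds separately for infection before advising on mulch.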